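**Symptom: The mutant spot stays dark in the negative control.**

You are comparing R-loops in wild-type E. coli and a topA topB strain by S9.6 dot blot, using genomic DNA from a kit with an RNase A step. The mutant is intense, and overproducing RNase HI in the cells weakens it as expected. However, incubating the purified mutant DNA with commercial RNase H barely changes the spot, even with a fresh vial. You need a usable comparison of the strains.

Digest every sample with RNase III, then score only what RNase H additionally removes.

**Likely cause:** Double-stranded RNA has escaped RNase A and is binding the antibody. RNase H cannot clear it, and the resulting background can hide real hybrids. The weaker spot from overproducing cells offers no reassurance, because those cells can also accumulate less of this RNA.

**Fix:** Set up two tubes per sample, each with about 300 ng of DNA and 2 units of RNase III in its buffer. Supplement one with RNase H. Hold both at 37°C for three hours, extract with phenol/chloroform, and ethanol-precipitate. Apply half of each to the same membrane. Subtract the two-enzyme intensity from the RNase III intensity separately for each sample, since a wild-type background will not match the mutant's.

**Verification:** The two-enzyme spot should all but vanish. Otherwise, digest longer or add enzyme, and exclude whatever persists. A mock-treated tube will reveal how much RNA contributed in your hands. Finding a large contribution does not mean that the mutant lacks hybrids.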